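Materials that meet the same specification may differ in ways it never measures, so results can jump when the source changes.

Gold nanoclusters grown in albumin provide a mild example. They fluoresce slightly less when the protein has been defatted, even at equal stated purity, probably because bound fatty acids give the clusters a more rigid or less polar environment.

Flour analysis provides a larger one. Resistant starch is whatever survives enzyme digestion, and a wholemeal's value can double between amylase lots of identical labelled activity, possibly because something in the flour impedes certain lots. In neither case does the number on the bottle predict performance.

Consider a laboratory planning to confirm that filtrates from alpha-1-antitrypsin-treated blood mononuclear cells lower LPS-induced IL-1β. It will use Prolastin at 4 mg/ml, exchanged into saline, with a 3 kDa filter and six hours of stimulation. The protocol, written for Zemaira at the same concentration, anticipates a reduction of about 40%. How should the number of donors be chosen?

Protein concentration here offers the same false assurance as albumin purity or enzyme units. The laboratory might discount the effect to 30%, recruit a few extra donors, and spend them all on an inactive product.

The size of this loss is particular to antitrypsin. Suppression follows the free Cys232 thiol, its probable but unproven cause. Zemaira's reducing purification step leaves this abundant, whereas thiol-poor Prolastin should give roughly zero. Buffer exchange does not free the thiol, and rankings from ATP-triggered release point the wrong way.

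The laboratory should first measure thiols per molecule after exchange, then pilot its lot against a known active one within donors. If its lot is inactive, it should obtain thiol-rich material and calculate donor numbers from a pilot of that.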